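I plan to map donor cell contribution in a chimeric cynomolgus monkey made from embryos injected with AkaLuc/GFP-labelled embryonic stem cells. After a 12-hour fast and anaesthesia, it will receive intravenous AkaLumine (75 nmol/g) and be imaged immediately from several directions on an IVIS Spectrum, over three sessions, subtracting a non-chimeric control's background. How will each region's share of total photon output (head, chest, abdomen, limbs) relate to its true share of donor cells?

Imagine that the three sessions agree and the control is nearly dark, yet tissue analysis later contradicts your map. The likeliest failure would be the conversion of surface photons into cell numbers. Your control measures light produced without donor cells, but cannot reveal how much donor light is lost on the way out. Repeating the session reproduces that loss.

To be harmless, attenuation would have to be similar across regions, within perhaps twofold for a coarse map. AkaLuc's far-red emission penetrates comparatively well, but as a rough estimate it still falls severalfold to tenfold per centimetre, and faster in blood-rich organs such as liver. Even a newborn monkey's head and trunk are several centimetres thick, so a central cell could appear tens of times dimmer than one in skin or a thin limb, with larger differences in an older animal. Extra views help, but the core is deep from every direction. These losses would cancel only if each region had a similar depth distribution of donor cells, which anatomy and patchy chimerism make unlikely.

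Light production per cell may also vary. Immediately after injection, well-perfused tissues receive substrate first, and sequential views sample different points on the kinetic curve. This could shift shares appreciably, although probably less than depth does and not necessarily in the same direction.

Photon shares therefore will not reliably match donor cell shares. Expect the limbs and any region with labelled skin or superficial muscle to be overrepresented, and deep chest and abdominal contributions to be underrepresented. The head could go either way, depending on whether its donor cells lie mainly in the face and scalp or deep in the brain. Use the images to locate detectable signal, without treating dark areas as donor-free. For true shares, measure donor DNA fractions by droplet digital PCR in biopsies or eventual necropsy samples, weighted by each tissue's total cell number.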